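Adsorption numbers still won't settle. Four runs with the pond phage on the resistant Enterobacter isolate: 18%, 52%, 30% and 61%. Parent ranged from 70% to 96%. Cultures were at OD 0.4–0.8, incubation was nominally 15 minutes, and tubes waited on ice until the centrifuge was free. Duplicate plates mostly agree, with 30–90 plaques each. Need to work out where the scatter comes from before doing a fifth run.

My best bet is uncontrolled contact time plus the twofold range in cell density. The parent varies too, which points to the assay: 70% to 96% adsorbed is nearly a threefold range in the negative log of the free fraction, which scales with cells and time.

First I'll check the four runs for whether parent and resistant values rose together, and whether the high ones had higher ODs or longer waits. Then I'll work through these:

1. The wait on ice probably lets binding continue. I'll stop adsorption at exactly 15 minutes by diluting 100-fold into cold broth and spinning immediately, or use a low-binding 0.45 µm filter if the centrifuge is busy.

2. Cell number and growth phase both varied. Doubling the cells alone could turn 30% into 51%. I'll harvest at OD 0.5, adjust to a fixed density and plate for viable counts.

3. The counts are too low for weak adsorption. With about 100 plaques in total for each of sample and reference, a true 30% carries a standard error of roughly ten percentage points. I'll aim for 100 to 200 per plate in triplicate, using a matched cell-free tube as the reference.

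4. The resistant isolate could be mixed or reverting. If it still scatters once the parent settles, I'll restreak and test three separate colonies.

The quickest check is to split one culture of each strain into triplicate tubes for immediate processing, 30 minutes undiluted on ice, and half the cell density, with cell-free blanks for both timings. Starting at 2 × 10⁵ PFU/mL gives about 200 plaques from 0.1 mL of the diluted blank. A shift with ice or density identifies that cause, while scatter among identical tubes points to counting or pipetting, including disturbed pellets.

After that I'll run the fixed protocol on three separate days. If a single endpoint is still noisy, I'll sample at 0, 5, 10 and 15 minutes and compare rate constants. For now, the isolate seems to adsorb less than its parent, but I can't say by how much.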